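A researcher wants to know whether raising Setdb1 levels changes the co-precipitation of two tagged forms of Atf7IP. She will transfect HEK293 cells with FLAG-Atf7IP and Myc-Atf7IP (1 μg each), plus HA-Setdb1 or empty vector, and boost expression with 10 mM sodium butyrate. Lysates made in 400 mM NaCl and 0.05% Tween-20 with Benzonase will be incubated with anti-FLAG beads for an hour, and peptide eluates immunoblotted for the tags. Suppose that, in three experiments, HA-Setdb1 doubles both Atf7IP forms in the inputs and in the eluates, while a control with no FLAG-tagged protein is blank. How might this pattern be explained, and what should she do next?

Let's follow Atf7IP from plasmid to band. We start with equal DNA and butyrate in both arms, yet get twice as much protein with Setdb1. It could be made faster or degraded more slowly, and stabilisation by a binding partner is plausible. At lysis, some might stay in the pellet, so Setdb1 could also improve extraction. Salt and Benzonase make a twofold difference there less likely, but we can check.

Next, the beads capture FLAG-Atf7IP and its partners, leaving Myc-only complexes behind. The blank control argues against sticking, and the doubled FLAG recovery argues against saturated beads. After elution we have twice the Myc and twice the FLAG, so Myc per bait is unchanged, as is each protein's recovery relative to input.

Could endogenous Setdb1 be bridging them? It would have to be plentiful enough to link much of the co-precipitating, overexpressed Atf7IP, which seems unlikely. If it were a limiting bridge, extra Setdb1 should also raise Myc per bait. We can't claim Setdb1 independence, but that wasn't her question.

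So we read this as Setdb1 increasing the amount of soluble Atf7IP, with no evidence that it changes co-precipitation efficiency. She should confirm that the blots are in their linear range, then adjust plasmid doses to match inputs and repeat, expecting similar eluates. Blotting the pellets, measuring mRNA and running a cycloheximide chase would distinguish extraction, expression and stabilisation. Setdb1 knockout cells are needed only if she wants to show that association occurs without it.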